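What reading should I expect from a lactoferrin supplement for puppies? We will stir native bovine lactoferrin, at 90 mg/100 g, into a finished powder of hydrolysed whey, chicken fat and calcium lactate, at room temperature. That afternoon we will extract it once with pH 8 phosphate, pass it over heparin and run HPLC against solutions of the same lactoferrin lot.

**Best answer:** Heat damage is the usual worry with lactoferrin, but yours goes into a finished powder without heating.

I would look instead at the unequal journeys of sample and standard. One has to escape a mixture and bind a column in the presence of whatever dissolved with it, while the other goes straight to the instrument. Losses along the longer route are simply reported as lower content.

Your whey and fat might retain lactoferrin, and calcium inhibits its capture by heparin. Expect 90 or less, then, and don't take a low number as proof of bad mixing. I can't predict the size of any gap. Plain phosphate often recovers at least nine tenths from dairy foods, yet with partially hydrolysed formula it can yield only half. Labs disagree, the cause is untested, and extending any of this to pet food is just a suspicion.

To settle it, assay the powder with and without a known spike, using two warm phosphate extractions, and divide the difference by the amount added. If you get back under 90%, make fresh phosphate containing 2 M urea to loosen the matrix, 80 mM NaCl to curb nonspecific binding, 4 mM EDTA to tie up metals, and 0.16% Tween 20, which probably reduces hydrophobic association. Set the pH to 6.0 last.

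According to one lab's dairy evidence, that urea leaves heparin binding intact, the ingredients help most in combination, and recovery declines towards pH 8. Consider pooling two or three extracts, since you are below 100 mg/100 g, and repeat the spike in the new buffer.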